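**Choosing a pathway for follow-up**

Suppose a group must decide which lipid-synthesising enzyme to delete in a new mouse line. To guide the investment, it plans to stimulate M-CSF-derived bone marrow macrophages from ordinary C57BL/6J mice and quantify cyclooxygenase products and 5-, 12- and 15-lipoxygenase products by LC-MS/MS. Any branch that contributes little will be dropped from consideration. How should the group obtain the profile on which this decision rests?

The standard approach is a 15-minute pulse of 2.5 µM A23187, and its flaw is that it understates what these macrophages can synthesise. A productive branch could be dismissed on that evidence. Exposure to 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours gives substantially greater total output, with increases in cyclooxygenase products and those assigned to all three lipoxygenases. Perhaps secreted bacterial factors prolong activation, or perhaps the products merely have longer to collect.

Conditioned medium is therefore the starting choice, added at 15 µL per 1.5 mL of PBS containing 1 mM calcium chloride. Reports from different laboratories do not all concur, so the first experiment should apply both stimuli for both periods to cells from at least three mice of matching sex. It needs solvent and uninoculated-broth controls, cell-free blanks and a viability measurement.

Ionophore earns its place if its top yield of the relevant mediators, after blank subtraction, is as good or better in surviving cultures. Otherwise, the group should select its enzyme from the 3-hour conditioned-medium profile.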